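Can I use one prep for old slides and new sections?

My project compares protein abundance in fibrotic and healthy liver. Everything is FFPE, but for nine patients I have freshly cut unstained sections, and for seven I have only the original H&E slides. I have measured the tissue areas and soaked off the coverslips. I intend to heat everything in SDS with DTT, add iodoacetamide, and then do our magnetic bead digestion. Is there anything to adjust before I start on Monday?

**Best answer:** One prep will do, provided you take the DTT out of the lysis buffer and postpone both reduction and alkylation until after the SP3 protein washes. Your unstained sections would be fine as planned, but the H&E ones could give several times less peptide. Eosin may react with iodoacetamide and hamper digestion, though nobody should treat that explanation as settled.

Once the lysates are de-crosslinked and cleared, add 10 µg of beads per µg of protein, followed by 2.5 volumes of acetonitrile. Shake for 10 minutes, put the tubes on the magnet and discard the liquid. Give the beads two washes in 70% ethanol and one in acetonitrile. Take them up in 50 mM ammonium bicarbonate, and now do your DTT, iodoacetamide and trypsin steps, followed by peptide clean-up. Both kinds of section should then yield similar amounts.

The size of the effect in liver is uncertain. Since you have blocks for some patients, stain a few extra sections and try both orders beside unstained neighbors. Judge by a fluorescent peptide assay, because loading equal peptide masses conceals poor recovery.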